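Can waiting longer leave less to see? Non-growing yeast living on labelled formate build up label in their metabolites for about a day. Much of the labelling then declines despite refeeding, probably because starving cells draw on old, unlabelled carbon, so a late harvest understates assimilation.

Similarly, the antioxidant tempol lowers a protein damage marker in inflamed mouse skin within thirty minutes, but the marker rebounds by the next day, making the drug look inert. In each case, continuing biology wipes out the evidence before collection.

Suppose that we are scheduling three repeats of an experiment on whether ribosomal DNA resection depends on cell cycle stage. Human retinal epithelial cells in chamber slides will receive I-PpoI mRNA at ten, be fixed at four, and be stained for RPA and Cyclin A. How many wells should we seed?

That count assumes a single harvest after a long wait. Our perishable evidence, like the label or the lowered marker, is the lead held by S/G2 cells, although here it is lost because G1 catches up. All three repeats could falsely suggest that stage is unimportant.

Resection is largely restricted to S/G2 during the first two hours, and G1 follows from about four, possibly owing to persistent cutting.

1. Seed thirty wells, covering five times, active and inactive nuclease, and three repeats.
2. Fix at 0, 1, 2, 4 and 6 hours.
3. Confirm comparable early cutting with γH2AX.
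4. Compare RPA-positive fractions of damaged cells at 1–2 hours, interpreting late G1 signal separately.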